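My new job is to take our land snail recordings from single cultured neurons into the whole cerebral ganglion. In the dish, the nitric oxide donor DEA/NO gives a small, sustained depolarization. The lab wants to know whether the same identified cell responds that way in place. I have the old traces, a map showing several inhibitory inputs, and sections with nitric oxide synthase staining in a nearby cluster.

An isolated neuron has lost its ambient nitric oxide along with its synapses. In the ganglion, that stained cluster may already saturate the response, so a flat trace would not entitle me to blame the inhibitory inputs.

The essential addition is therefore a group with synthesis blocked. I will start with 1 mM L-NAME plus 100 µM 7-nitroindazole for one to two hours, alongside time-matched vehicle ganglia, and adjust the duration until any recovery levels off. The donor needs no synthase, so both groups get the culture dose. I will read the potential between spikes at 30 seconds and 3 minutes, subtract the baseline, and compare groups directly.

If the response returns toward its culture size, saturation is likely. The precedent is thin, so I will also check that the inhibitors and a scavenger each make the baseline more negative. If nothing returns, I will look at incomplete block, drug access, opposing input, and culture artifacts. I am skipping cadmium, because it can disable the response itself along with the synapses.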